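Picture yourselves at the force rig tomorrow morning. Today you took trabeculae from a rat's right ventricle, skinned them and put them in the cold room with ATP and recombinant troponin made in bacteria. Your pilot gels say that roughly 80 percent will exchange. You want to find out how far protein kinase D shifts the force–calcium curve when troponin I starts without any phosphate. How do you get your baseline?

Most people would mount the muscle and record, trusting the cold to have kept the new troponin free of phosphate. But cold only slows enzymes, and skinned muscle probably keeps some kinases. You gave them ATP and a whole night. Even without added cAMP, you may start near one phosphate per molecule, with part of your shift already spent.

So take the phosphate off last, when it has no night in which to come back. Wash three times in rigor buffer to remove ATP, then three times with EGTA omitted and 1 mM manganese chloride added. In that solution, give lambda phosphatase, 3,000 units per milliliter, one hour at room temperature. Wash in relaxing solution for ten minutes, three times, set sarcomere length and measure straight away. That curve is this muscle's own baseline.

The overnight mechanism is an inference from sparse evidence, so run Phos-tag blots before and after treatment, looking for a fall below 0.1 mole per mole. And remember that you have stripped other proteins too, so your shift may have several contributors.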